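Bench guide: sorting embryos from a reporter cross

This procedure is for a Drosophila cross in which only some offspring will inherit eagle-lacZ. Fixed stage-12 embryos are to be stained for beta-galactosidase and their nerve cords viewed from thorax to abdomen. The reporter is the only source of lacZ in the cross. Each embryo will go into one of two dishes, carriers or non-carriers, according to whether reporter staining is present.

The single stain is enough for this job. More care is needed when Eagle-positive neuroblasts are counted or matched between regions, because the stage-12 thorax has five per hemisegment against the abdomen's four. The extra cell takes NB3-3's abdominal position, and Msh staining is used to tell them apart. Here the readout is only presence or absence of the reporter, so cell numbers and names have no bearing on it.

1. **Stain known carriers and non-carriers alongside the batch.** They show that the stain worked and what background looks like.
2. **Confirm each embryo's stage.** An embryo that is too young to express the reporter could be mistaken for a non-carrier.
3. **Focus through the nerve cord and look for repeated groups of labelled cells.** Thoracic and abdominal groups both show that the reporter is present, whatever their size.
4. **Sort against the controls.** Put embryos with clear segmental staining in the carrier dish and those with only background in the other, then carry on without adding further markers.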